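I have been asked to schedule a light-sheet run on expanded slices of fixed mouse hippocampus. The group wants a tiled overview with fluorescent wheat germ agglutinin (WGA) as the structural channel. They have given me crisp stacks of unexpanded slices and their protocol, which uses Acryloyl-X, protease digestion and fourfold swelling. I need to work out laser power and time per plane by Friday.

A quick estimate, dividing the existing brightness by 64, would promise more light than we will get. Mean intensity scales as R/E³, where R is the retained fraction and E is linear expansion, so that estimate is too high by 1/R. Nor can I borrow the antibody value of about one half. Acryloyl-X attaches through amines, WGA has few lysines, and much of it apparently washes away. Changing microscopes cannot recover it.

I will therefore change the labeling before scheduling anything:

1. Permeabilize mildly, stain with biotinylated WGA at 5–20 µg/mL overnight or longer, and wash.
2. Apply acrylamide-modified streptavidin at 10–20 µg/mL overnight, avoiding free biotin, and wash. This gives the pattern its own gel anchors.
3. Treat with Acryloyl-X, gel, digest and remove the protease.
4. Add 1 µM biotin-coupled fluorophore overnight, wash and expand.

These amounts are unvalidated starting points, and labs differ in their outcomes. I will expand a pilot alongside direct-label and no-WGA slices, inspect the center for weak penetration, and take my acquisition settings from it.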